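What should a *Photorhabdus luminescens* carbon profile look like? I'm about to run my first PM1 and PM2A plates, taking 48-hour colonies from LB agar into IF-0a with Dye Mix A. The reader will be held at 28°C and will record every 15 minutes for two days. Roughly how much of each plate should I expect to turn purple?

**Best answer:** People often worry about overheating this species, but your 28°C suits it. Look instead at the ingredient that never varies. A substrate screen assumes that its base liquid is harmless and supplies everything except the nutrient being tested. Where either assumption fails, usable substrates score as unusable right across the screen.

Both are in trouble here. IF-0a is reported to inhibit *Photorhabdus* growth and respiration, and the strains tested can't use inorganic nitrogen, while your mix offers no organic source. Expect weak plates with false negatives. I can't give you a fraction, since the evidence covers few strains and neither the size nor the mechanism of the inhibition is known.

Replace the fluid before experimenting with nutrients. Make sterile, ammonium-free M9 from 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, at pH 6.8, and add the dye to 1×. For your carbon plates, include 0.05% Casamino Acids, keeping it low because amino acids also supply carbon and can colour the negative control. If you go on to nitrogen plates, leave that out and add 20 mM mannose.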